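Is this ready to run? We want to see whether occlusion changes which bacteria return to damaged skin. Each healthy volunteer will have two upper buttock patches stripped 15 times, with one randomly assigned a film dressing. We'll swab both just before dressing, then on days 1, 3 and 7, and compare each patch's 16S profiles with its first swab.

Variation between people would normally worry me, but each volunteer supplies both conditions. I'm less comfortable that time zero falls after a step that takes away what you're profiling. With little left to detect, trace contamination can become the standard against which everything is judged.

Your 15 strips can exhaust the detectable bacterial DNA at this site. Both patches would then look falsely far from their origins, possibly concealing an effect of the film. Repeated swabbing could also remove the returning bacteria.

Revise it first. This depth limit hasn't held uniformly across labs, so pilot 0, 5, 10 and 15 strips by qPCR against air-exposed swabs. Unless that indicates otherwise, take your deep baseline at 10 strips, with intact and 5-strip baselines on their own patches beside it. Put six 15-strip wounds on the opposite buttock, three covered and three open, and swab an untouched pair at each visit.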